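A materials chemist would naturally assume that any colour Prussian Blue nanoparticles lose on moving from water into buffer reflects decomposition. Part of the drop, however, is an immediate, reversible response to pH, so each buffer needs its own starting reference. In general, a reading assigned to one process may contain another that a plain blank misses.

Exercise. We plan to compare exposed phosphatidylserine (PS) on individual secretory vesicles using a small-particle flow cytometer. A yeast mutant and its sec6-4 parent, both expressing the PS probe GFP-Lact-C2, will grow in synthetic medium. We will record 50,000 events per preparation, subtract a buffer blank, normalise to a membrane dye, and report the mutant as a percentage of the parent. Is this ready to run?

Solution. The plan treats everything above the blank as one substance. If the sample supplies signal in other ways, that substance is overestimated. Here brightness corresponds to the total colour loss, exposed PS to true decomposition, and PS-independent fluorescence to the pH step. A severely depleted mutant could pass as mildly affected.

In bulk measurements, Lact-C2 vesicle preparations have just such a background. It is unexplained, depends on growth medium, and may be about two-thirds of the parental signal in synthetic medium. At that level, a reading of 80% means 40% exposure. Its size on a cytometer has to be checked.

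There is no time-zero reading to serve as the reference here, so add a strain that cannot make PS, sec6-4 cho1Δ, expressing the same probe. Grow all strains in one medium with 1 mM ethanolamine and use identical instrument settings. If the PS-free signal is appreciable, subtract it from both mutant and parent before dividing.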